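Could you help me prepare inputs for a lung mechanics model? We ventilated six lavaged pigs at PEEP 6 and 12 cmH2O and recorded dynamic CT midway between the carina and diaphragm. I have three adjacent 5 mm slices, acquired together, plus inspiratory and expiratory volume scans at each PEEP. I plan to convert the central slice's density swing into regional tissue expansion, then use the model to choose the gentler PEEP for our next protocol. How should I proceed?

First correct the swing for tissue movement, or your model will probably underestimate expansion. In pigs, lung at this level tends to become denser towards the hila, by roughly 3 HU/mm. Inspiration draws that denser tissue into your plane and hides part of the density fall.

1. Exclude large vessels and bronchi consistently.
2. Regress inspiratory mean density on position across the three dynamic slices. The slope is g, positive when density rises cranially.
3. Deformably register the expiratory volume to the inspiratory volume, inspect the alignment, and extract the slice's mean caudal displacement, d.
4. Using inspiration minus expiration, calculate tissue change = observed change − g × d. If you observed −60 HU with g = 3 HU/mm and d = 3 mm, your input would be −69 HU.
5. Repeat at each PEEP, because unequal masking could alter their ranking.

Findings differ between laboratories, and the correction has not been directly validated. Use your own gradient, and check the correction against tracked-tissue and fixed-plane changes in your volume scans before fitting the model.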